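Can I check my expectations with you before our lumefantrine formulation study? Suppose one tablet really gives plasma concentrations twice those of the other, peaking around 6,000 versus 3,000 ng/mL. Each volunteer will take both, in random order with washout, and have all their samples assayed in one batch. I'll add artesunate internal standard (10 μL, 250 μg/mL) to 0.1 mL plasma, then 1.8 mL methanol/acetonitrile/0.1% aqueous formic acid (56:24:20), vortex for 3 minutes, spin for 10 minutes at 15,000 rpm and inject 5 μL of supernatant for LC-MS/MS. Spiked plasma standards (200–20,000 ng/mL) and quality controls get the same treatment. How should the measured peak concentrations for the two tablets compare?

The main question is whether lumefantrine, which is very lipophilic and more than 99% protein-bound, goes down with the pellet, a loss that artesunate would not track. Each sample contains roughly 7 mg of protein and, at the two peaks, 600 or 300 ng of drug. Adding eighteen volumes of precipitant gives about 75% organic solvent, which unfolds proteins and disrupts lipoproteins, while the acid favours the more soluble, protonated drug. Three minutes of vortexing should be ample for release. A pellet of perhaps 20–40 μL in 1.9 mL traps only about 1–2% of the liquid.

Adsorption could remove more, but a constant fractional loss cancels against identically treated plasma standards, and a donor-specific loss cancels within each volunteer. Turning a twofold ratio into even 1.8 would require recovery to be 10% lower at the higher concentration. With only about 1 nmol of drug against roughly 100 nmol of protein, and solvent in large excess, such concentration dependence is unlikely.

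Saturation is the other possibility. The peak extracts contain about 310 and 160 ng/mL, which should dissolve readily in this mixture, and deliver only 1.6 and 0.8 ng per injection. Both lie well within the calibrated range, whose top standard delivers about 5 ng and would expose any flattening of the response.

The measured peaks should therefore be close to 6,000 and 3,000 ng/mL, preserving the ratio of about 2:1, with ordinary assay scatter of roughly 5–15% on individual samples.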